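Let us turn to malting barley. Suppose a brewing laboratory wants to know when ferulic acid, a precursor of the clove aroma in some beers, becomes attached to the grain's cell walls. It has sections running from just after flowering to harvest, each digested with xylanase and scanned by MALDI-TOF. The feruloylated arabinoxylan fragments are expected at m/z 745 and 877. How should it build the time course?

These spectra arise because xylanase cuts the backbone and leaves the esters on the pieces. Each piece then produces a cluster of isotope peaks, including one two daltons higher with about a tenth of the intensity. Acetylated pieces at 743 and 875 thus contribute at 745 and 877, too close to the ferulate ions for an ordinary TOF to distinguish.

In young wheat, acetylation is heavy enough for those isotopes to bury the faint ferulate signal. Simply plotting the targets would make ferulate seem to arrive too early. Barley needs its own check, so look for ladders with 42 Da spacing at every age.

If you find them, digest fresh sections with GH11 xylanase plus an acetylxylan esterase, such as a CE6 enzyme, preferably across the whole series. Why an enzyme? Alkali would take the ferulate off as well. Prove on a feruloylated standard that your esterase does not, then add enough to erase the ladders. Once 743 and 875 are gone, follow the surviving 745 and 877 relative to the nonferuloylated fragments.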